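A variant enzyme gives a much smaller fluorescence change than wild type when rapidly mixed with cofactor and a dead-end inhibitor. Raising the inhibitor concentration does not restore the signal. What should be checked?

Check first whether the signal is really smaller or is over before recording starts. Compare the start and end of the trace with a shot lacking inhibitor at the same detector voltage, correcting for inhibitor absorbance. A normal total change with a small visible transient means it is lost in the dead time, so cool the system or lower the concentrations.

If the total change is also small, consider these causes in order:

- Cofactor binding may be weaker, which extra inhibitor will not necessarily overcome. Repeat with five times more cofactor, then titrate to saturation, correcting for inner filtering.
- Fewer sites may be available because the protein is partly misfolded or already carries nucleotide. Check the absorbance spectrum, gel filtration profile and binding stoichiometry, then repurify or strip it as needed.
- The complex may form but fluoresce differently, especially if the substitution is near the cofactor or a reporting tryptophan. Compare emission spectra of the binary and ternary complexes with wild type.
- The variant may bind both ligands but rarely reach the closed state that gives the signal, which would be a real mechanistic result.

Record one trace for several minutes too, in case the missing amplitude is simply slow. If fluorescence remains ambiguous, calorimetry will give affinity and stoichiometry independently.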